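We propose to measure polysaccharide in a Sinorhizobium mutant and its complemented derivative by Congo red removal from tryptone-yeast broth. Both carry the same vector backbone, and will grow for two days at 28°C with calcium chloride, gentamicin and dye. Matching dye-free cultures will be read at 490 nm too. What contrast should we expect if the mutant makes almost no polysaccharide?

Secreted pigments might trouble a reader, but your dye-free cultures account for them. My concern is that the product is measured as a remainder. Whatever else falls into a remainder is counted with it, and the smallest true values suffer most. In sequencing, reads left after subtracting a mammalian host's genome are often treated as bacterial, although host repeats among them exaggerate the bacterial share.

Your remainder is the dye no longer in solution. Gentamicin can precipitate Congo red in LB, and precipitate is indistinguishable from bound dye in this assay. In your broth that is only a suspicion, but if it holds, the mutant will appear to retain production and the contrast may be blurred.

Incubate cell-free dye broth with and without each additive, including the calcium, then centrifuge. A red pellet or lower absorbance would show interference. Don't use that loss as a correction, since it may differ with cells present. I recommend selecting in the starter cultures, resuspending their pellets in antibiotic-free broth, and preparing every dye culture and control without gentamicin.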